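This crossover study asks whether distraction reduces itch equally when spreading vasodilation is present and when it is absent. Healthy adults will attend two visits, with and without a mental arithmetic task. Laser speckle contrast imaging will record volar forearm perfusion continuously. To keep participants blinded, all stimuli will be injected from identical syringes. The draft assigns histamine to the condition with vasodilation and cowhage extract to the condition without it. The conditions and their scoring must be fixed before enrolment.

We will amend the second condition to use BAM8-22 at 0.04 mg/mL, with β-alanine at 8.9 mg/mL as the alternative. Cowhage owes its reputation to spicule delivery. Its injected extract evokes a flare about an order of magnitude larger, apparently through deeper mechano-insensitive C-fibres, so the draft would have compared two flaring conditions whichever camera recorded them.

Each agent will be given as 50 µL in synthetic interstitial fluid, pH 7.4, with a vehicle control, separate sites and gaps of at least 10 minutes. Participants will score itch and pain from 0 to 10 every 10 seconds for 6 minutes.

Flare area will equal the count of pixels above baseline noise multiplied by pixel area, using whichever is greater at 1.5 or 3.5 minutes. Small local erythema after BAM8-22 will not count as widespread flare. Because the provisional 1 cm² cutoff comes from limited laser Doppler work, a pilot will calibrate it on our instrument against vehicle and histamine. Trials in the second condition with spreading flare or peak itch under 1 will be flagged for review.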